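Why might a weaker protein solution give a more complete magnetic resonance spectrum? Concentrated protein can form clumps that tumble so slowly that the signals of its folded core disappear. Dilution and mild detergent can restore them. Whenever molecules congregate, a faint signal may reflect their packing rather than their absence.

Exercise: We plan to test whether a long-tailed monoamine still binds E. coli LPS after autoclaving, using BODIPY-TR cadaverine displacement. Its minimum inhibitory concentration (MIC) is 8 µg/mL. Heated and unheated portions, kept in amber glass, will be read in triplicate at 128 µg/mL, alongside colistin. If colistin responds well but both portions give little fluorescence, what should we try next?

Solution: A self-assembling compound is present in large excess, which can mask its signal. The amine corresponds to the concentrated protein, and the missing light to the missing peaks. Declaring both portions inactive could mean discarding sound material.

Dilution carries over as a remedy, but detergent could add unwanted micelles. The few monocationic amphiphiles studied can release much of the probe at a quarter of their MIC, then lose fluorescence from about twice the MIC, even beneath their critical micelle concentration. Micelles containing both amine and LPS probably quench the probe, and an LPS-free control would overlook them. Retest both portions at 1, 2, 4 and 8 µg/mL. If quenching is responsible, the unheated portion should brighten on dilution, and you can judge heat damage by comparing the rising curves.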